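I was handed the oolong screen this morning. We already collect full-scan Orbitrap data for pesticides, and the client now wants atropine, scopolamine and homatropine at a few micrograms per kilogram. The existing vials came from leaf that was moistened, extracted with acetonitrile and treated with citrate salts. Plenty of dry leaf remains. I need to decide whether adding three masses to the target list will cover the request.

Accurate mass cannot help me with molecules that never reached the vial. These bases are almost entirely charged at citrate pH, so the water used in our QuEChERS preparation probably held back much of them. I should expect weak peaks and cannot trust negatives from the old extracts.

I'll go back to the leaf. Each 2.5 g of powder gets labeled standards and 20 mL of neat acetonitrile, followed by half an hour on the shaker. Only then will I add about 1.6 g of the citrate salt mixture, spin, clean and concentrate.

The case against moistening is slender and may not carry over to oolong, so I'll prepare blanks both ways with matching acetonitrile volumes. I need raw areas for spikes before extraction (A), after extraction (B) and in solvent (C). A/B tells me recovery, and B/C reveals suppression. Isotope-corrected numbers would conceal both. Water comes back only if this comparison justifies it.

Real weed fragments may resist neat acetonitrile, so I also want contaminated material cross-checked with acidified aqueous methanol.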